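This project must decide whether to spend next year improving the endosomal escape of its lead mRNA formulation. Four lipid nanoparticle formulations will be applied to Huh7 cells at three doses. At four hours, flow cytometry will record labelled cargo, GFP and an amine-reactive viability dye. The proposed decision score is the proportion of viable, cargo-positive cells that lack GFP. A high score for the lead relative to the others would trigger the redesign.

The score will be calculated only after cell health is verified. Nanoparticle-damaged cells can contain near-normal cargo while barely expressing, and an amine-reactive dye may accept many of them. A toxic formulation could therefore send us into a year of unnecessary escape chemistry.

For every formulation and dose, we will remove debris and doublets and back-gate cargo-positive, GFP-negative events onto scatter, looking for a low-forward-scatter population against untreated controls.

Unfixed aliquots will receive propidium iodide (5 µg/mL) and titrated Annexin V in calcium-containing binding buffer for 15–30 minutes at room temperature, protected from light. They will be diluted and read unwashed. If channels conflict, parallel wells will receive unlabelled particles with non-fluorescent cargo.

Scoring will use stain-negative cells in the main scatter population. The amine-reactive dye may substitute only where it agrees on treated cells. Although eFluor 450 can overlook around half the damage, its performance in Huh7 is uncertain.

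Each population's counts, frequency, uptake and expression will accompany the score. Non-expression among healthy cells will support investigating escape. Non-expression concentrated in damaged cells will direct work toward reducing toxicity.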